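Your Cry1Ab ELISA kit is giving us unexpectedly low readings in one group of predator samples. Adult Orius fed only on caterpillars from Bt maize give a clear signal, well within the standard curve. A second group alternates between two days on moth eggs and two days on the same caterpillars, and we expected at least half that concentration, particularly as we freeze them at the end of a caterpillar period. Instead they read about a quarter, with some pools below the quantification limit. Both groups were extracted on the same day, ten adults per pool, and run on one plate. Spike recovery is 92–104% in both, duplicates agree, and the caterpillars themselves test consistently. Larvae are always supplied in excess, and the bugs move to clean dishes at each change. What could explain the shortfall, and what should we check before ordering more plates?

Most likely the alternating bugs fill up on eggs and largely wait out the two caterpillar days, eating perhaps a third as many as your chronically hungry caterpillar-only group. Cry1Ab clears quickly from Orius, so readings mainly reflect recent meals, and a quarter is plausible. Your controls suggest the assay is working.

1. Count larvae eaten over the final two days in about ten individual dishes per group, offering equal numbers, alongside predator-free dishes. If intake is lower and you need more exposure, try shorter egg periods or longer caterpillar periods. A brief fast may not restore appetite.
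2. If kills match, suspect partial feeding or insufficient accumulation time. Freeze pools after one, two and four days on caterpillars, and lengthen that period if readings keep climbing.
3. Compare pool weights, since heavier egg-fed bugs read lower per gram.

For pools below quantification, use twenty adults or halve the buffer, rechecking recovery. If the schedule is your intended treatment, report the lower exposure as a result.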